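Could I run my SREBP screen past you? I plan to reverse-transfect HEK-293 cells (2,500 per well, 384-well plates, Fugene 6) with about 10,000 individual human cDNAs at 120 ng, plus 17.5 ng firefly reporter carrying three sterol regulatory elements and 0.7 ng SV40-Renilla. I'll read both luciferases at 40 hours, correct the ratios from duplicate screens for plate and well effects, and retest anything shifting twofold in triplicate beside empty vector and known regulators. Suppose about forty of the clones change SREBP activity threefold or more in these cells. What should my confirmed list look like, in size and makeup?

I'll start with the amounts. Each well gets about 138 ng of DNA, with the cDNA outweighing the firefly reporter sevenfold and Renilla about 170-fold. The cells should reach roughly 10,000 per well by 40 hours, which is tolerable, but they will be expressing each clone very heavily. A true threefold effect should usually clear a twofold cutoff, so I'd expect to recover roughly 30 to 35 of your forty.

What else moves that ratio, though? A clone that doubles SV40-driven Renilla looks like an SREBP repressor, and one that halves it looks like an activator. Another might stimulate the firefly construct's core promoter without using the sterol elements. The ratio cancels shared changes, such as transfection efficiency, but overexpressed transcription factors, kinases and stress inducers often affect two promoters unequally.

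Your true regulators are only 0.4% of the library, so these effects need only occur at 0.4% to match them. With probably a thousand or more signalling and transcription genes present, my rough estimate is 0.5 to 2%, or 50 to 200 clones. Plate correction and triplicates will remove positional effects and noise, but these shifts are reproducible and will confirm just as well as your known regulators.

I'd therefore expect a confirmed list of very roughly 100 to 200 clones, containing most of your forty, some weaker real regulators, and probably a majority that act independently of SREBP. To separate them, I'd retest each hit alongside an otherwise identical reporter with mutated sterol elements and inspect the raw firefly and Renilla signals separately. I'd keep clones whose effect requires intact elements, then check endogenous targets such as HMGCS1 and LDLR. That should bring you down to a few dozen credible regulators.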